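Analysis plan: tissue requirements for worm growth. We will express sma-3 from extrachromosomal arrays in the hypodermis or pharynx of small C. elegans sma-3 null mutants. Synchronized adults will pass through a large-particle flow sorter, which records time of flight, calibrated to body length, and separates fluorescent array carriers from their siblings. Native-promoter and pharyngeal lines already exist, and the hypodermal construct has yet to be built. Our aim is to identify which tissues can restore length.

The hypodermal driver will be elt-3, because the collagen promoters rol-6 and dpy-7 can be active there yet give no Smad rescue alone. For each line, we will compute percentage gain as 100 × (carrier mean length / sibling mean length − 1), benchmarked against native-promoter lines. Any ineffective hypodermal construct will be co-injected with the pharyngeal constructs before that tissue is excluded. Gain beyond the pharynx-only value will count as evidence of a contribution. Since laboratories disagree about these promoters, we will check the ranking with parallel rol-6 lines.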